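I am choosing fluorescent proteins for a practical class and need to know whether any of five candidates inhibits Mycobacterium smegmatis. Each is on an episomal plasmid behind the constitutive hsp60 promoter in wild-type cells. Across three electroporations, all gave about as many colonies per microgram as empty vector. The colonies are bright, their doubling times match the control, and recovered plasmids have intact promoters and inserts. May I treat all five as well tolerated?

Yes, you may. Normal growth can mislead when a gene is tested only by inducing a TetR-repressed promoter, because leftover repression can hold the protein below an inhibitory level. Your genes run from hsp60 in wild-type cells, so they have been expressed since transformation with no such repression to relieve.

Go ahead with the ordinary comparison. Report each construct's colony yield and doubling time relative to empty vector, with the variation between replicates. Describe all five as non-inhibitory at the expression achieved, and choose whichever suits the classroom microscopes.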